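Why would a working test miss something that is there? DNA extracted from cat faeces can bring along substances that slow PCR, the reaction used to copy and detect it. Control DNA in water amplifies well, while an infected animal is reported free of parasites.

Enzymes that detect mannan, a sugar polymer from diatoms, can likewise give no signal in concentrated culture medium, possibly because other polymers inhibit them. In both cases, the sample brings more than its target into the test.

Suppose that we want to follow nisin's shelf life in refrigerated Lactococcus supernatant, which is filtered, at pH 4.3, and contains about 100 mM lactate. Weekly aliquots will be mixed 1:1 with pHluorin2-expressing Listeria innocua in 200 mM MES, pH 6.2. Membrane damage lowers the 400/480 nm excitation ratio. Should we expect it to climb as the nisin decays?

Here too, a crude liquid meets a sensitive detector. Nisin is the target, and acid and lactate come with it. Despite the MES, such supernatant can dim pHluorin2 and erase both excitation peaks. The mechanism is unknown, and unlike slowed PCR, this can mislead either way. Active aliquots could look spent, or spent ones active, so the ratio need not follow decay.

1. Adjust each aliquot to pH 6.2 with NaOH before mixing.
2. Incubate for 30 minutes beside sterile medium and a 10 µg/mL nisin control.
3. Read emission at 520 nm, exciting at 400, 440 and 480 nm.
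4. Use the ratio only if the 440 reading lies below the mean of the other two. Otherwise, check the pH and retest.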